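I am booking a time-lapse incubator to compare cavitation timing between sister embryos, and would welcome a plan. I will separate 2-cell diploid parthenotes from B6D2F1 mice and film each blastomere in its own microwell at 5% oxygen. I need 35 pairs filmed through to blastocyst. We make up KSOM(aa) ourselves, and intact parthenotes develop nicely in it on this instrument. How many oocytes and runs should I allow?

A booking based on your intact embryos could leave you with many films and very few complete pairs. Split parthenotes form blastocysts erratically in home-made KSOM(aa) that supports intact parthenotes and split fertilized embryos alike. This is known for B6C3F1 oocytes activated with strontium chloride and latrunculin B at atmospheric oxygen. It is not established for your strain or oxygen level, so use your first run to check.

First, buy a single-step human IVF medium. G-TL, Global, SAGE 1-Step, CSC and GM501 all support split parthenotes, and none is known to be best.

Second, activate one batch and split within 5 hours of first cleavage, a window that comes from fertilized embryos. Assign each pair to the bought medium or yours, keeping sisters in the same one. Include intact parthenotes in both, and use the dishes and gas intended for the real experiment.

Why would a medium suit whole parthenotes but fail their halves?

The cause is unknown. It might be the KSOM(aa) formulation, or a marginal preparation that harms only the most fragile embryos. Neither has been shown, and you can choose a medium without settling it.

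Third, after 72 hours, count the pairs with two blastocysts, one or none. Two living cells in the opening frames prove little, since nearly every split gives that.

Fourth, if the halves fail in both media while intact embryos grow, look first at your splitting and single-cell culture. If intact embryos fail too, look at the oocytes, activation and incubator.

Finally, move to the commercial medium unless your split parthenotes do just as well in your own. Divide 35 by the fraction of pairs giving two blastocysts in the medium you choose, and increase the result for unusable films. That is the number of pairs to load, at two microwells each, and it sets your runs. Allow further for activation and splitting losses when ordering oocytes.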